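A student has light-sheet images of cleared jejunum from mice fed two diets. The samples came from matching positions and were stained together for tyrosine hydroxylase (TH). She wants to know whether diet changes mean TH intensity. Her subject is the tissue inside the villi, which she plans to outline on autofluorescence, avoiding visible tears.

**What should she do first?** She should outline undamaged villi as planned, blinded to diet, then divide their summed TH intensity by their volume.

**When would simple outlining mislead?** It can mislead in the outer wall, where muscle and myenteric plexus may peel away unnoticed and bright incoming bundles may be included. That measurement requires inspecting a 3D surface, confirming both plexuses and trimming the bundles.

**Why can she proceed without that?** Villi belong to the mucosa. Neither the outer muscle nor bundles lying against it fall within her region.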